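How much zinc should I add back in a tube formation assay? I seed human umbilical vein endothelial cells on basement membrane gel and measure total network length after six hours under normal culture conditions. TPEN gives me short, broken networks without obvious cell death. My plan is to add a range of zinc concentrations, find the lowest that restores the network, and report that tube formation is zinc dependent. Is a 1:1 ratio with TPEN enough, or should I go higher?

No ratio will identify the metal, because zinc also switches off TPEN's ability to take copper.

In an oxygenated culture, TPEN can extract even firmly bound Cu(I), since oxidation locks it onto the chelator as Cu(II). Zinc prevents this by coming off TPEN slowly, and it competes even at equilibrium. Near neutral pH, the apparent Cu(I) affinity is:

log K′ ≈ 16.8 − log[1 + 10^(7.19 − pH) + 10^(15.6 − pZn)]

Here pZn is the negative log of free molar zinc. At pH 7, just 1 nM free zinc gives log K′ of about 10.2, roughly a millionfold drop. Copper-dependent networks would be rescued too.

Replace your zinc series with the following work.

1. Get PSP-2, which reaches the cell interior and is selective for Cu(I). Bathocuproine disulfonate is impermeant and is not equivalent. Load a portion of the PSP-2 with Cu(I), mole for mole.
2. Find doses of TPEN, PSP-2 and the loaded complex that leave your cells viable for six hours.
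3. **Compare vehicle, TPEN, PSP-2 and loaded PSP-2 on the same plate.** These wells take priority. Further doses or zinc-loaded TPEN can use whatever is left, but the latter only tells you whether free chelator is needed.
4. If you can collect enough cells, check copper, zinc, manganese and iron by inductively coupled plasma mass spectrometry.

When PSP-2 breaks up the networks and loading prevents it, you have evidence for copper and cannot attribute the TPEN result to zinc. When PSP-2 demonstrably removes copper yet only TPEN disrupts them, zinc gains support. You would still need zinc imaging or a transporter experiment to distinguish it from iron and manganese. When loaded chelators disrupt them too, suspect off-target activity.

The oxygen mechanism comes from buffer chemistry and should matter less in hypoxia or with elevated free zinc, so your own plate has to decide.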